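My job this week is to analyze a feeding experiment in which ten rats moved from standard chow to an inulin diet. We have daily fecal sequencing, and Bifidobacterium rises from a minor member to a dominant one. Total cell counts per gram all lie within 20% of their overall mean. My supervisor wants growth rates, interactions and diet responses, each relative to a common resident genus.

Do I need to withhold the growth rates? They can stop agreeing between log-ratio and absolute Lotka-Volterra fits when load swings widely, even while interactions and perturbation effects remain useful. The warning is a variance of mean-scaled totals around 1 or higher.

Our counts stay within 20% of the mean, which caps that variance at about 0.04. The Bifidobacterium bloom changes composition while leaving load nearly level. I will run the usual ridge regression of log-ratio changes per day on preceding proportions and diet, and report all three parameter classes as differences from the reference genus.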